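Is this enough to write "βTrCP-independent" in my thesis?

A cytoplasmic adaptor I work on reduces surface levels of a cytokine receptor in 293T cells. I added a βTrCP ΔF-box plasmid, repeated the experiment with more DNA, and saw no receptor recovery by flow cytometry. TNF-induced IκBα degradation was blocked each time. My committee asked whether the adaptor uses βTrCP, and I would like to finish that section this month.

That wording would turn an inconclusive experiment into an exclusion. The ΔF-box protein can block turnover of one substrate while another βTrCP-dependent process carries on, and extra DNA or repeats will not resolve that. Nobody knows how common this is, as the evidence is limited. For now, write that the construct did not rescue surface expression.

To answer your committee, use CRISPR to remove both βTrCP genes, and sequence all copies. Compare parental cells, the double knockout, a stable βTrCP1 add-back and a stable βTrCP2 add-back. Keep the add-backs separate because redundancy for IκBα need not extend to your receptor. HIV-1 Vpu, for instance, degrades CD4 and tetherin mainly through βTrCP2.

Express activity in each line as fluorescence without adaptor divided by fluorescence with it. Movement toward one in the knockout, reversed by add-back, supports a requirement. Include a ligase-binding adaptor mutant if you have one. Its disadvantage should vanish in the knockout, provided it still binds its other partners.

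You can claim independence if downregulation is undiminished in the verified knockout while IκBα is protected.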